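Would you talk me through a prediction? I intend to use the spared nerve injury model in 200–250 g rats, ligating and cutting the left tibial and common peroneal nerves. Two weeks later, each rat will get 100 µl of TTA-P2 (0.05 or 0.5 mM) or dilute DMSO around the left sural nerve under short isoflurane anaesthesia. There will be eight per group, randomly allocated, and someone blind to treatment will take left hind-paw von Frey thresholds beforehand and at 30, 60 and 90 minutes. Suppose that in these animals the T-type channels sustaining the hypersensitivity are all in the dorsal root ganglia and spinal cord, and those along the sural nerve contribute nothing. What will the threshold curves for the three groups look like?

If the channels along the sural nerve contribute nothing, I can only get a drug effect by reaching the ganglia or cord, or by blocking something else locally.

I'll take distant action first, since TTA-P2 enters the nervous system readily. The high dose is 100 µl of 0.5 mM, or 50 nmol. That is roughly 20 µg, or 0.1 mg/kg, and the low dose is a tenth of that. Systemic analgesia generally takes doses in the milligram-per-kilogram range, so even complete absorption leaves me at least tenfold short. Direct spread is also unlikely, because the ganglia lie several centimetres away, beyond the reach of this volume, diffusion or axonal transport within 90 minutes.

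Next I consider conduction block. The sural nerve supplies the lateral paw being tested, and 0.5 mM is thousands of times the concentration needed to inhibit T-type channels, so I cannot assume selectivity at the needle tip. Still, sodium channels are much less sensitive, and dilution, tissue binding and the perineurium sharply reduce what reaches the axons. Lidocaine, for comparison, is injected at tens of millimolar to block a nerve. A slight high-dose effect is possible, but substantial block seems unlikely.

Finally, isoflurane or the injection could shift the first reading. Brief anaesthesia should have largely cleared by 30 minutes, dilute DMSO should do little, and any residual effect would be shared by the vehicle group.

I therefore expect three low, essentially flat, overlapping curves. All groups should start hypersensitive, at roughly 1–4 g compared with about 15 g or more in uninjured rats, depending on the method, and stay there at 30, 60 and 90 minutes. There may be a small common wobble at 30 minutes, but neither dose should separate meaningfully from vehicle.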